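Anyone testing platelets would assume that restoring calcium to citrated blood strengthens clumping. With the activating peptide TRAP, it does, provided the blood has rested half an hour. Minutes after collection, plain saline appears to win instead. Nobody knows why.

Simulators meet something similar when they scale every ion's charge by one customary factor. Magnesium binds realistically, but calcium binds too weakly, probably because it really keeps more of its charge. A false preference appears. In each field, a setting held equal has helped pick the winner.

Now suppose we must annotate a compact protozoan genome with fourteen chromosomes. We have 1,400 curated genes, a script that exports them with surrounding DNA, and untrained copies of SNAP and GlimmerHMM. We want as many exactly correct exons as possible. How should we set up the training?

That script invites us to choose one value for two unlike programs, and whichever lies further from its optimum will be undersold. Flank length is our resting time, our scaling factor. Analogy can't tell us who suffers, but experience points to SNAP: the customary 1,000 bases can cost it ten exon points relative to 250, leaving GlimmerHMM unharmed. We might reject it needlessly.

The cause is unknown, but flanks can matter as much as gene count, so tune them program by program. Reserve a test chromosome and separate tuning genes. Train both finders with 250, 500 and 1,000 bases, keep each one's best length by tuning-set exon scores, and test once.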